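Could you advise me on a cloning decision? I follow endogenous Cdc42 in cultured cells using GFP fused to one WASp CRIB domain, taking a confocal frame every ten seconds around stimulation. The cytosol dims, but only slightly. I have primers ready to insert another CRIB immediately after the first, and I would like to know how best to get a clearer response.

These movies arise because active Cdc42 captures sensor at the membrane, draining the cytosolic pool. A clear response therefore needs a sensor that starts in the cytosol. Back-to-back WASp CRIBs can sit at the membrane before stimulation, even with a weak promoter, probably leaving less to move. That warning rests on qualitative evidence from one construct, so inspect your own resting cells.

Put GFP between the two domains instead, and also fuse one domain to dimericTomato. Both arrangements partly avoid the problem. Compare them and your current sensor with free fluorescent protein before stimulation, rejecting any with a pronounced outline.

Next, choose dim cells, recruit the ITSN1 catalytic region to the membrane with rapamycin, and film for about five minutes. Subtract background and calculate cytosolic loss as 100 × (1 − after/before). Expect around a fifth to leave with the sandwich and nearly a third with the dimer. Verify a rising membrane-to-cytosol ratio, exclude shape changes with a membrane marker, and check specificity against Rac and Rho.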